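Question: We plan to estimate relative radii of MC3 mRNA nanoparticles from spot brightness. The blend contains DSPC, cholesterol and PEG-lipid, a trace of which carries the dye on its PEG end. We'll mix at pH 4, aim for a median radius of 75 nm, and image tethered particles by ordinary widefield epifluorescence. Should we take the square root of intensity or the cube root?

Best answer: People often warn that an evanescent field dims large particles, but your widefield illumination has no such decay.

You are, though, inferring geometry from a labelled molecule, and labelling can give a molecule new partners and a new location. For that to spoil area-based sizing, the dye must be distributed through the particle instead of over it. Premixed Rhod-DOPE behaves that way in MC3 formulations, probably because the cationic lipid collects this anionic dye along with the RNA. Square roots then inflate size differences.

Your dye is on the PEG-lipid, whose water-loving chain sits at the surface. In particles of this composition and size, labelled PEG-lipid does report area. So subtract local background, divide each intensity by the median, and take the square root. A spot four times as bright as another has about twice its radius.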